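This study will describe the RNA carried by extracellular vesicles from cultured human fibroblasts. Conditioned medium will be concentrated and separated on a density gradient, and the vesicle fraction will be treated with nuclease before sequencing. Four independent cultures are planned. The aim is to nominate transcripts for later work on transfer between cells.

Nuclease resistance alone will not qualify a transcript. In reovirus purification from mouse cells, gradient fractions lacking capsids still give host reads after benzonase. Whether vesicle preparations have a comparable background must be measured here.

Each preparation will therefore have a mock, made from an equal volume of unconditioned medium, handled identically and collected at the same density. This captures RNA from medium and reagents. Because it lacks nonvesicular material released by cells, enclosure will be examined separately.

Genes above 1 count per million in at least two libraries will enter an edgeR comparison of vesicles against mock. Provisional criteria will be eightfold or greater enrichment, adjusted p < 0.01, and mean log2 counts per million above 0.5 in vesicle libraries. Since sequencing reports relative composition, unenriched RNAs will be classed as unresolved. Hits will be checked by RT-qPCR on equal fraction volumes, then by protease and nuclease digestion with and without detergent.

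Transcripts that exceed the mock and lose protection when membranes are dissolved will advance to the transfer experiments.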